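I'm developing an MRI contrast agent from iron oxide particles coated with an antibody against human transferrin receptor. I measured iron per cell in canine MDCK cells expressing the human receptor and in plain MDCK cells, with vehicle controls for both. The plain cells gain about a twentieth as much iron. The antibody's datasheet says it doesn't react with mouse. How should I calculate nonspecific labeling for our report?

Your plain cells have canine transferrin receptor, and a negative result in mouse cannot tell you whether the antibody binds it. Test this before calling their uptake nonspecific. Give both lines vehicle, particles, or particles plus excess free targeting antibody. Add the competitor an hour ahead, leave it in, and increase it until inhibition levels off. After blank subtraction, report each line's blocked value as nonspecific labeling and the amount lost as receptor-dependent. If plain MDCK cells lose signal with competitor but not with an isotype control, the dog receptor probably contributes.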